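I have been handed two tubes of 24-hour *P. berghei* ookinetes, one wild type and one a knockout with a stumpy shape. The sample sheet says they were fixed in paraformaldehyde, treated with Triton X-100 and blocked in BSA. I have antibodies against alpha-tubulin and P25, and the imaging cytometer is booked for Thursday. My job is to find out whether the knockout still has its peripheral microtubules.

My first question is whether the label can reach the array. That becomes a problem when mature ookinetes are stained intact and unfixed with Tubulin Tracker Deep Red. They can look empty even though early zygotes label well. For such cells I would use 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and expect only some to stain. Even that rests on little evidence, with mixed experience among labs, so I would check it against untreated cells.

These tubes have already been fixed and permeabilized with Triton. The extra treatment has no purpose here, and I will do ordinary immunofluorescence.

I will stain both lines together, include single-color and no-primary controls, and acquire with identical settings. I will select cells by P25 and shape without using the tubulin channel, keeping the gate wide enough for stumpy forms. Wild type should show a peripheral array, which will confirm that staining worked. Then I can score arrays as normal, disorganized or absent, and take a reproducible difference as evidence of a structural phenotype.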